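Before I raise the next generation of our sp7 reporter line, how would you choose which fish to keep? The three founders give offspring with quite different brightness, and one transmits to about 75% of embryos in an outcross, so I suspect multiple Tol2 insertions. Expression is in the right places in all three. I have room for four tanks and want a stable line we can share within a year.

Choose fish for a single insertion and a correct, comfortably visible pattern, since the brightest often carry several copies that will segregate later. Transmission of 75% does suggest multiple insertions, but founder germlines are mosaic, so the informative counts come from the F1 outcrosses.

I would favor the two lower transmitters and use the tanks this way:

- Raise 20 to 30 positive F1 from each in two tanks, selecting larvae of similar, moderate brightness.
- Keep the founders in the third until their offspring prove fertile.
- Reserve the fourth for F2, freeing the others as you choose.

At about three months, outcross five or six F1 per family individually and score at least 100 larvae each at 4 to 5 days. Keep parents giving about 50% positives of uniform brightness. Around 75% indicates two unlinked insertions. Found each candidate line from one F1 fish, because siblings can carry different insertions.

Outcross the F2 and confirm the same ratio and pattern in F3, which should leave you ready to share in nine to twelve months. Linked copies can pass this test, so map the insertion by inverse PCR if you can. Return to the 75% founder only if the others prove dim or variegated, allowing an extra outcross. Finally, freeze sperm and register an allele designation with ZFIN.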